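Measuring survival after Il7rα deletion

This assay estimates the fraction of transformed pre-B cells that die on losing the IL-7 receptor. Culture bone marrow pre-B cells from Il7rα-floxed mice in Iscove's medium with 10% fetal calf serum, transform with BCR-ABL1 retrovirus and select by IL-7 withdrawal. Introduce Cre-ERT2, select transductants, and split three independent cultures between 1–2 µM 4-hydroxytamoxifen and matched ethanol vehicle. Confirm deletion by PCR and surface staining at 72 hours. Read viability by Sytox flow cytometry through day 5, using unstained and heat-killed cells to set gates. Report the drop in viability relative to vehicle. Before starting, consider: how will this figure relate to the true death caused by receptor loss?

Only the deleted arm receives 4-hydroxytamoxifen, so any drug toxicity would inflate the figure. However, direct killing generally needs roughly 5–10 µM or more, and serum binds much of the drug. At 1–2 µM in 10% serum, it should contribute little. Ethanol exposure and background death are shared by both arms, and the 72-hour checks confirm that the receptor has gone, leaving two further days to follow the consequences. Treating non-floxed Cre-ERT2 cells is the routine way to confirm that induction, including Cre activity, is tolerated. The drop relative to vehicle should be a reasonable estimate of the death caused by receptor loss through day 5.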